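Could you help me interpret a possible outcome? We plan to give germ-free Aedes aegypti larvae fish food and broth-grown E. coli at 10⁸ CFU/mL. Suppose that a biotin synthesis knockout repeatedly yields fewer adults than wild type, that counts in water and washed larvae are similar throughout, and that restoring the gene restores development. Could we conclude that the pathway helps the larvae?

Most readers will ask whether the mutant simply grows or colonizes badly, but your matching counts would answer that.

I paused instead over the mass of ready-made material going into every well. When a system receives a benefit by a second route, the route under test looks less important than it is. Artificial tethers between organelles, for instance, can seem equivalent until the cell's own tether is depleted, probably because natural contacts conceal their differences. Likewise, 10⁸ CFU/mL can completely hide a knockout's defect, probably because larvae digest the inoculum, which is why screens should start near 10³.

However, such feeding narrows the gap between strains, and you would have found a gap regardless. It could make you underestimate the contribution, but you are asking only whether there is one. Run the experiment as planned and, given that result, conclude that the pathway supports development under your conditions.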